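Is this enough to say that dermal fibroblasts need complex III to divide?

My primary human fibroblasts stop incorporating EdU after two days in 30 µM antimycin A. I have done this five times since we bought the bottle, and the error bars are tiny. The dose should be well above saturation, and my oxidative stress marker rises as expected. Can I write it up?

Try other lots first, because your repeats all tested one bottle. Antimycin is a fermentation mixture, and in H9c2 cells a high dose can cause arrest with one lot but spare growth with others, despite similar oxidative stress. Whether fibroblasts behave likewise needs checking.

Run about three lots from at least two suppliers beside vehicle, over several doses. Measure oxygen consumption, EdU and cell counts, reporting each lot separately. Credit complex III only if all agree at respiration-blocking doses, ideally with myxothiazol confirming. If cells keep dividing under any lot's sustained block, inhibition alone is insufficient.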